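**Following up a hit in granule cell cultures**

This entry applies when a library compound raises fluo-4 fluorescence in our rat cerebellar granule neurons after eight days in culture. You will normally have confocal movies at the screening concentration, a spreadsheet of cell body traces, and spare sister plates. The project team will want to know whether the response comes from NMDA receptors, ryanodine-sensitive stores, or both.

Do not assign a source from the spreadsheet. Cell bodies can show a wholly store-dependent rise during substantial NMDA receptor influx, probably because stores are plentiful in somata while the receptors cluster on dendrites. Steps 3 and 5 matter most.

1. Prepare vehicle and several compound concentrations, because somatic sensitivity to MK-801 may emerge only at the upper end.

2. Pair each with no blocker, 0.5 µM MK-801, store blockade, and both. For stores, try 200 µM ryanodine with 2.5 µM bastadin 12, since some releasers overcome ryanodine alone. Confirm that MK-801 suppresses a glutamate response.

3. Focus where neurites are visible. Apply fixed rules to baseline images to mask somata, neurites, and all cellular area. Neurites need their own mask because bright somata dominate averages. Check that every mask detects an NMDA response.

4. Subtract background and calculate (F − F₀)/F₀, using each mask's baseline as F₀. Inspect roughly one and five minutes, as block may be clearer on the plateau.

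5. Measure entry on sister plates, even if MK-801 changed nothing in the movies. Add ⁴⁵Ca with the compound for ten minutes, wash with ice-cold calcium-free buffer containing 2 mM EGTA, lyse, and count. Neurite imaging is not a validated replacement, and whole-well fluorescence is too insensitive and prone to drift to settle the matter.

6. Calculate fractional block = 1 − (compound with blocker − blocker alone)/(compound − vehicle). Matched controls matter because MK-801 can cut resting uptake by about half, and store blockers can raise it.

7. Report the assays separately, without merging them into source percentages, because they measure different quantities. Uptake blocked by MK-801 shows NMDA receptor involvement, which may be indirect. Uptake that survives store blockade probably does not require release.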